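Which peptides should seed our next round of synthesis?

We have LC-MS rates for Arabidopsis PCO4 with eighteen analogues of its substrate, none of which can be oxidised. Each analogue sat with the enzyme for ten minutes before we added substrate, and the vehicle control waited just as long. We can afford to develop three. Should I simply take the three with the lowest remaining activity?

Remeasure before choosing. Meeting an unreactive mimic first can make PCO4 several times faster, so a useful inhibitor could be ranked as an activator. Your vehicle control never meets the mimic and cannot correct this.

Put each analogue in the substrate solution, so that both reach the enzyme together. Divide its initial rate by that of vehicle handled likewise. Shortlist ratios below one by more than control scatter, and choose your three from dose-response curves using that same order. Run preincubation as a separate condition, and keep it out of the ranking.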